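Count the colonies from irradiated soil, credit them all to the bacterium you added, and you may be badly wrong. Resistant organisms can survive irradiation in dry soil, then multiply after rewetting until they swell the count.

It is similarly hasty to treat mouse fibroblasts carrying the protein large T as lacking the damage regulator p53. Severe, sustained DNA damage still turns on its target genes, probably because p53 is merely restrained. In each case, a treatment's reputation has replaced a measurement of what survives it.

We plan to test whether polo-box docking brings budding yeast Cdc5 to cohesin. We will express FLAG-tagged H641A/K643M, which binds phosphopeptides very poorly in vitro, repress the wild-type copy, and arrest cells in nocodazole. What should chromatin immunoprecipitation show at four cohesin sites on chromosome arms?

Here too, something damaged is assumed to be gone, although leftovers can give large signals. The substitutions correspond to irradiation or large T, and surviving docking to the unexpected colonies or transcripts. We could easily credit it to a second recruitment pathway.

The size has to be known rather than deduced: expect roughly 50–70% of wild-type signal, even though recruitment depends almost entirely on the polo-box. This allele alters only the phosphate-gripping pincer, and the intact peptide-binding cleft may sustain binding, though that is untested. To remove nearly all recruitment, use W517F/V518A/L530A or W517F/H641A/K643M, which alter the cleft. Check that protein levels match, and subtract untagged background before comparing with wild type.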